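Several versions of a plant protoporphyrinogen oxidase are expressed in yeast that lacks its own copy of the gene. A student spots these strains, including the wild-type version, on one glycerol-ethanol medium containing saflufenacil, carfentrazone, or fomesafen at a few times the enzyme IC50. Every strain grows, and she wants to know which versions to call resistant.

Question 1. What can she conclude about resistance?

She can conclude nothing yet, because the sensitive control also grew. Blocking growth on agar may require 200–600 times the concentration that halves purified enzyme activity.

Question 2. How should she redesign the plates?

She should choose acidity and dose herbicide by herbicide. Lowering pH strengthens saflufenacil but weakens carfentrazone, so a shared medium can hide differences. Reasonable first settings are pH 3 with 500 µM saflufenacil and pH 6 with 100 µM carfentrazone. Their support is narrow and qualitative, so she should expose wild type to a twofold series at each pH. Once it is almost completely suppressed, she can compare about four biological replicates per strain against untreated controls with the same pH and DMSO.

Question 3. What if wild type tolerates 500 µM fomesafen on both media?

The plates then cannot answer her question for that herbicide. Fomesafen can inhibit PPO strongly yet leave yeast unharmed, for reasons that remain unsettled. She should turn to purified enzyme or whole plants.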